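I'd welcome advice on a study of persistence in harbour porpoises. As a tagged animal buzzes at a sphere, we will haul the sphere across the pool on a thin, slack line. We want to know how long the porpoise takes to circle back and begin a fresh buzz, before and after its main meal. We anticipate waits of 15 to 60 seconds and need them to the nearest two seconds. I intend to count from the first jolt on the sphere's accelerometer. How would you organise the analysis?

Counting from the jolt is fine for this question.

The starting point becomes troublesome when people measure reactions lasting a fraction of a second. An accelerometer on a slack line can register movement about a tenth of a second before the echo range reverses, which can double such a latency. That size is not well established, but even several times as much would be well below your two-second precision. It cannot materially change a wait of 15 seconds or more.

I would proceed as follows.

1. Synchronise the accelerometer and sound tag by tapping them together before and after each session. The second tap lets you correct for clock drift.

2. Choose an acceleration threshold comfortably above the sphere's resting noise. Mark its first crossing on every pull, using the same rule before and after meals.

3. Define a fresh buzz in advance, using a fixed inter-click interval threshold and a minimum break from the previous buzz. This keeps a brief stutter in the original attempt from counting as a return.

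4. Subtract the jolt time from the start of that fresh buzz to obtain the wait.

5. Fix an observation limit, such as two minutes. Record trials without a return as lasting at least that long, because dropping them would make the animals look more persistent than they are.

6. Compare waits before and after feeding within each animal. Account for pulls sharing a session, and use a time-to-event analysis if some trials reach the limit.

7. Present the difference in seconds with its confidence interval, and state how you defined both ends of the wait.

You do not need to reconstruct the target's echoes for this comparison. Keep accelerometer onset as time zero.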